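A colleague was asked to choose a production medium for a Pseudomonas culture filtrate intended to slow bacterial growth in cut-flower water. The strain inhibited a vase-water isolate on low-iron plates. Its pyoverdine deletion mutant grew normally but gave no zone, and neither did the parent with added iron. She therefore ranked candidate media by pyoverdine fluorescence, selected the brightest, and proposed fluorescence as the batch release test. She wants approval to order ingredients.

Review: Hold the order, because both the ranking and the release test assume that pyoverdine is the active ingredient. Her plates establish a need for the gene and for low iron. A second antimicrobial could disappear with the deletion, and with iron too, since iron represses the same pathway. The brightest medium could then yield a useless product.

She should first return to her candidate media and measure inhibition alongside pyoverdine, comparing extracts on a single assay agar so that indicator sensitivity stays constant. A bright but inactive extract would undermine fluorescence as a measure of potency.

She should also isolate pyoverdine on C18, verify its purity by HPLC, and test it against the vase-water isolate on the original agar. Doses must span what the strain produces, with solvent and iron-saturated controls. A slight effect would not account for a large zone.

Siderophores often do inhibit, so her choice may survive. If realistic doses match the zone and activity purifies with pyoverdine, she can proceed. Otherwise, she should select media and release batches by bioassay while tracing the activity through fractionation.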